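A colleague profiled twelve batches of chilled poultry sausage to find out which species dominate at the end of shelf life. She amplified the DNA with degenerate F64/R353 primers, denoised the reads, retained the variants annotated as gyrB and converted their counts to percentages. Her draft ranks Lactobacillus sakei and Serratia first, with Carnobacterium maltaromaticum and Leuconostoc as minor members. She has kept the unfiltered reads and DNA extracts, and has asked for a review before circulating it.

Retaining only the intended single-copy gene is standard practice, but with these primers it penalises species very unequally. Most Carnobacterium and Leuconostoc reads, roughly 60–95%, come from the co-amplified paralogue parE. Her filter would cut Carnobacterium counts about 3- to 20-fold and Leuconostoc counts 2.5- to 10-fold, against 1.4-fold for L. sakei and no loss for Serratia. The ranking could therefore be a product of the filter.

She should return to the unfiltered variants and classify them against species-labelled gyrB and parE references together. For each batch, she should report (species gyrB reads + species parE reads) / (total reads of both genes). No halving is needed, as adding the second gene does not generally inflate these species.

The losses quoted above are calculated from typical read shares, so she should confirm them by working out each species' parE fraction in her own data. She should also check a mock community and obtain 16S profiles for a few extracts. The revised ranking will be semiquantitative, and close positions should not be treated as settled.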